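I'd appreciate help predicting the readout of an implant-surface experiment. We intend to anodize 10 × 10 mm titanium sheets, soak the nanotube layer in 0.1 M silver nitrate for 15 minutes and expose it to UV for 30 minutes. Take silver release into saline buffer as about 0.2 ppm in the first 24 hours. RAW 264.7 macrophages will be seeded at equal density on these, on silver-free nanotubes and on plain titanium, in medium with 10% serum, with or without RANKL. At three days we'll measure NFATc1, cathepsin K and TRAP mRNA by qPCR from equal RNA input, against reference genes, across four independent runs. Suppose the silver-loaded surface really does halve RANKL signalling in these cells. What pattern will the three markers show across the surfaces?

RANKL induces NFATc1, which amplifies its own expression and drives cathepsin K and TRAP. All three should be well induced in RAW 264.7 cells by day three, so the question is whether the surface preparation could hide or imitate a reduction.

Silver can poison cells as well as alter signalling. However, 0.2 ppm is about 2 µM, and chloride and serum proteins bind much of the released silver, leaving little free ion. Release into medium may differ from that into buffer, and attached cells see more than the bulk concentration, but substantial killing would probably require several times this exposure. Equal RNA input and reference genes also correct for modest differences in cell number. To mimic suppression, slower growth would have to reduce density enough to impair differentiation itself, which is unlikely at this level of release.

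The other treatments also leave their mark. Anodizing changes topography and protein adsorption, which can shift differentiation in either direction, but the silver-free nanotubes account for that. UV both reduces silver and makes titania more hydrophilic, so it is an additional difference if only the silver sheets receive it. That effect fades with storage and is muted by a coating of serum proteins, making it unlikely to cancel a halving of signalling. Irradiating the silver-free sheets too would remove the difference.

The expected pattern is low expression of all three markers on every surface without RANKL, strong induction on plain titanium and silver-free nanotubes, and clearly weaker induction on silver-loaded nanotubes, still above the unstimulated baseline. Roughly half the silver-free nanotube level is a reasonable first estimate, although NFATc1 feedback means the reductions need not be proportional or identical. Cathepsin K and TRAP should show larger fold inductions than NFATc1, and any difference between the two silver-free surfaces will probably be smaller than the silver effect.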